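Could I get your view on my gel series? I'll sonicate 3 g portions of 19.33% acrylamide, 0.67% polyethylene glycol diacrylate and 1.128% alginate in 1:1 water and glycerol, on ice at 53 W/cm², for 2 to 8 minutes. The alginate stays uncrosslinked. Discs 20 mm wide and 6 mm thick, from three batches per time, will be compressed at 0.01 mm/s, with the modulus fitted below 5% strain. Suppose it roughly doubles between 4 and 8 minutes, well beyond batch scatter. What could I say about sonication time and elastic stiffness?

Let's follow the acrylamide first. It ends up in the network, in loose chains or as leftover monomer, and only the network carries lasting load. Longer sonication can change that split, which is part of the effect we're measuring. Water could also escape, but doubling the modulus by concentration alone would require losing a large fraction of the sample, which is implausible in four extra minutes on ice with glycerol present.

Now we follow the load, which could relax away while we measure it. Reaching 5% strain means moving 0.3 mm, which takes 30 seconds. Solvent needs many hours or more to drain from a disc this size, so it effectively stays put. Network segments relax far faster than we load. Uncrosslinked alginate and loose chains may relax more slowly, but they would need to supply about half the stiffer gel's stress to explain the doubling. In a covalently crosslinked polyacrylamide gel loaded this slowly, their share should be small.

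We can therefore say that extending sonication from 4 to 8 minutes roughly doubles small-strain elastic stiffness under these conditions. More complete polymerisation and network formation is the likeliest explanation, although the modulus alone doesn't separate conversion from crosslinking or trapped entanglements.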